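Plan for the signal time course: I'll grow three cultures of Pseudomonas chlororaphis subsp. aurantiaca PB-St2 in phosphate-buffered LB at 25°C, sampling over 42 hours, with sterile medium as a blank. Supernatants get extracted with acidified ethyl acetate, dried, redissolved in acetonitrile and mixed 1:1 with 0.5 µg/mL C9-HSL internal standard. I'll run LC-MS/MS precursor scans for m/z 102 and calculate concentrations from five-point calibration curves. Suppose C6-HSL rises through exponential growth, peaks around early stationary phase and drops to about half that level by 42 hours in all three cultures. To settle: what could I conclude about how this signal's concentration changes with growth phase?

Because your C9-HSL goes in after extraction, it corrects for injection and some ionisation variation, but not for extraction losses. That could make your absolute concentrations somewhat low. To create the late decline, though, recovery would have to halve specifically in the older samples. C6-HSL extracts well into acidified ethyl acetate, so this is unlikely with consistent volumes and handling. Phenazines accumulating in older cultures could also suppress its ionisation differently from that of C9-HSL, but they would need to co-elute and have about a twofold effect. Spiking early and late supernatants would check both together.

The lactone ring also opens spontaneously, especially as LB turns alkaline. Phosphate and 25°C slow this, although even near neutral pH, hydrolysis over a day or so could account for much of a twofold drop. That would still be a real loss of intact signal, so it affects your explanation of the curve while leaving the measurement valid.

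You could conclude that, under these conditions, extracellular intact C6-HSL accumulates during exponential growth, peaks around early stationary phase and falls to roughly half by 42 hours. Loss therefore exceeds production over that late interval. The curve alone would not show that the bacteria actively degrade the signal or shut off its synthesis. If you want the cause, record culture pH and follow added C6-HSL in sterile medium at that pH.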